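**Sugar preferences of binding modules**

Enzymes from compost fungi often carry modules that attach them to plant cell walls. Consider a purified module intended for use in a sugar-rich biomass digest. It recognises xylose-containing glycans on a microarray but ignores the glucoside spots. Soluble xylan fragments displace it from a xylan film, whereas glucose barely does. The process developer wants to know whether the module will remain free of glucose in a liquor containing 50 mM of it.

These observations cannot settle the question. Anomeric tethering excludes a sugar from pockets that bury that position, and displacement probes only the xylan site. A separate pocket could bind free glucose as tightly as the known ligand binds, without affecting either assay. The prevalence of such pockets is unknown, so binding must be measured in solution.

In an isothermal titration calorimeter, about 50 µM protein receives twenty 2 µL injections of 20–50 mM glucose in matched buffer. A xylan fragment serves as the positive control. Dilution heats are subtracted, and concentrations are adjusted to finish severalfold above Kd. If n[protein]/Kd is below about 1, the stoichiometry n is fixed at several plausible values to check that Kd is stable. Flat titrations are repeated at another temperature. Binding that persists with saturating xylan fragment in cell and syringe indicates an independent site.

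Occupancy then follows from [glucose]/(Kd + [glucose]). In this liquor, even a Kd of 50 mM would leave half the glucose sites filled.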